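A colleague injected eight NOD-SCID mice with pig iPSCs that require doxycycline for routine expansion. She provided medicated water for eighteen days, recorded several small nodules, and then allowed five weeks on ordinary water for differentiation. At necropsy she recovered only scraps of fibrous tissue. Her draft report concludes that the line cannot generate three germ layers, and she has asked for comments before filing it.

This result may be a false negative. The nodules could have remained transgene-dependent and regressed during those five weeks. Repeat with 2 mg/mL doxycycline water until tumors are close to 10 mm, allowing around seven weeks and observing humane limits. Withdraw for just seven days, harvesting early at 5 mm or half the initial diameter. Stain for βIII-tubulin, smooth muscle actin and SOX17 alongside a pig-specific marker, as all three can be detectable by then. The schedule is not widely validated, so measure daily during withdrawal to see how this line behaves.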